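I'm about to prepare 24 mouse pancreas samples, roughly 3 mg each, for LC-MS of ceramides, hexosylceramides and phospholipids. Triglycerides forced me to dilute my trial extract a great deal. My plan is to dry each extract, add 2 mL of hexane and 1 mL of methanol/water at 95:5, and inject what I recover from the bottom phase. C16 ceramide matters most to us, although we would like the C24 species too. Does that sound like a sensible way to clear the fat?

Change the methanol/water to 98:2, measured accurately, and keep your volumes and single partition. Ceramides are unusually sensitive to that water. Against anhydrous methanol, 95:5 sacrifices more than half their signal, whereas 98:2 sacrifices roughly a quarter. Do not count on C16 faring better than C24, because no chain-length trend is evident. The lower water content already clears most triglycerides and cholesteryl esters and retains your phospholipids and hexosylceramides. Spike in deuterated ceramide before extracting to correct for the remaining loss, and verify recovery on a pooled sample first.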